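A purification tag is a handle for pulling one protein out of a mixture. On the enzyme ACE2, that handle disappears while the protein sits in culture medium, probably removed by ACE2 itself. Inhibitors added at harvest are too late, and the meagre recovery mimics poor production.

A storage solvent is supposed to keep an extract unchanged. Methanol, however, gradually converts one fatty acid epoxide into two other compounds, which an analyst might credit to the enzyme under study. Both measurements faithfully describe material that has altered since it was made.

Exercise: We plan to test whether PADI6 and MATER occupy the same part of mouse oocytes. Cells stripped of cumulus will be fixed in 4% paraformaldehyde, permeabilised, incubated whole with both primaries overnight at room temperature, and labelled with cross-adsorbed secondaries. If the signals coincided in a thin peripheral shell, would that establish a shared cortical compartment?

Solution: Labelling lasts long enough for the specimen to change, so a late state may be mistaken for the original. The lost interior signal corresponds to the vanished tag, and the shell to the solvent's products. No equivalent reaction is known here; the proteins probably redistribute because they are incompletely fixed. Since both are susceptible, their coincidence would not establish such a compartment in life.

Lattice proteins can form an artefactual cortical ring whenever these fixed cells wait overnight before or during primary staining. Repeat with fresh oocytes, applying the primaries without delay for one hour at room temperature, then the secondaries for another hour. Do not lengthen either step for penetration. The ring is not a universal finding, so test for it with a group kept overnight in antibody-free buffer first. Accept the shell only if it also appears in promptly stained cells and in sections.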